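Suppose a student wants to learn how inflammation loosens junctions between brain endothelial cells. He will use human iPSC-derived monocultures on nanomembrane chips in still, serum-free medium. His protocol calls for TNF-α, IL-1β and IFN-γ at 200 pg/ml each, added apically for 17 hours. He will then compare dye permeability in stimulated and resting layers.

Tens of pg/ml of these combined cytokines are enough to injure such layers.

1. Would increased permeability demonstrate loosened junctions? It would not, because cells are already lost at 50 to 100 pg/ml each.

2. What should he do first? Sensitivity is established for only one line, so he should test 0, 1, 10, 25, 50, 100 and 200 pg/ml, inspecting coverage before measuring permeability and reporting destroyed layers.

3. Which dose suits his aim? While 10 pg/ml activates with some leak, 25 disrupts most barriers. He should start at 25 and lower it if cells go missing.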